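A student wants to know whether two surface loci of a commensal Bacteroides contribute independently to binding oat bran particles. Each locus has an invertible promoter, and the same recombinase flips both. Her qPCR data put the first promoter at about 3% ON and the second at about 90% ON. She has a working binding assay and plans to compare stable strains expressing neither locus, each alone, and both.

**Most people would first delete the recombinase and screen colonies. What would they get?**

They would mostly get OFF/ON, because deletion preserves existing orientations. Testing independence requires all four states.

**How can she obtain the others?**

She should give one deletant the recombinase on a replicating plasmid, allow switching, cure the plasmid by antibiotic-free passage, and type the cured clones.

**What should she check before curing?**

PCR should show both orientations of both promoters in abundance. Plasmid expression can erase the skew, but this is known from only one system.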